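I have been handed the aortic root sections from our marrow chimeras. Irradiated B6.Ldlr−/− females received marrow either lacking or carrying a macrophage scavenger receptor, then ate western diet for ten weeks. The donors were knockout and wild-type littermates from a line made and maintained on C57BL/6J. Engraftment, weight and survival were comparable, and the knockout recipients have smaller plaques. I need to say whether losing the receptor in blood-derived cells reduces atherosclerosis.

Could donor background explain this? It matters when donors come from different strains. A graft from resistant BALB/b mice can yield less plaque than a B6 graft even while its T cells worsen disease, which calls for comparing same-donor marrow with and without T cells. Findings vary between laboratories, so I would check that locally before mixing strains.

My donors, however, are B6 littermates and share their background. I will compare the two groups directly, report the difference in mean plaque area with its confidence interval, and attribute a clear reduction to receptor loss.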